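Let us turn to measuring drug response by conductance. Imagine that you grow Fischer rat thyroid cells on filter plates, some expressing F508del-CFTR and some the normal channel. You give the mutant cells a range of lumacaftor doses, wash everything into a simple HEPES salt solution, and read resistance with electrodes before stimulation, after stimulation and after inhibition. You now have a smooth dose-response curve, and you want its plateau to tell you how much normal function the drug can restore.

Before you trust that plateau, read the label on the salt solution. Many HEPES recipes contain no phosphate, and without it these cells may show only about a quarter of their lumacaftor-rescued activity. You might hope that dividing by wild-type would fix this. But a ratio cancels only what affects both its terms, and wild-type CFTR is essentially unaffected. Neither tidy curves nor phosphate in the growth medium will protect you.

So first, and above all, put phosphate on both sides of the filter. Use 1.24 mM K₂HPO₄ with 2.4 mM KH₂PO₄, and take out 4.9 mM KCl to balance potassium. Store calcium and phosphate stocks separately, bring the mixture to pH 7.4 at 37°C, and look for precipitate.

Second, leave sodium in the apical solution, or the benefit disappears. Sodium-coupled phosphate uptake probably helps the mutant channel open, although that mechanism is unproven. Build chloride gradients with sodium gluconate, and if you move to airway cells, block their sodium channels with amiloride.

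Third, run treated, vehicle and wild-type filters in the same solutions. Stimulate with forskolin and a potentiator, then add CFTRinh-172. Convert each resistance to its reciprocal, and call the inhibitor-induced drop in conductance ΔG. Rescue is 100 × ΔG(treated)/ΔG(wild-type). Show vehicle next to it.

Fourth, test sister filters with and without phosphate at equal potassium, chloride and pH. The ratio of with to without should exceed one for corrected cells and sit near one for wild-type. Do run this check, because the evidence is narrow. It rests on Ussing currents at a single phosphate concentration, higher than that of plasma, and it does not establish what happens in patients or with other mutations.

Finally, label any old phosphate-free plateau as a probable underestimate relative to phosphate-containing saline, and measure it again. No fixed multiplier can be trusted across cells and protocols.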